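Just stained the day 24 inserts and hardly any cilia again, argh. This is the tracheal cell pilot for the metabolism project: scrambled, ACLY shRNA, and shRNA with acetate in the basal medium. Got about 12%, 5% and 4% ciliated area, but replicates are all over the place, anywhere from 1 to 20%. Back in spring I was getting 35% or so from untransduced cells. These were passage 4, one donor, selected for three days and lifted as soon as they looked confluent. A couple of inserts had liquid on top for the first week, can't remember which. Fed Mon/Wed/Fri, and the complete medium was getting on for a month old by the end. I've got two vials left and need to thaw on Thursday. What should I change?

My best bet is that the cells were tired and airlifted before forming a tight barrier. Even scrambled is poor, so you can't judge ACLY or acetate yet.

1. Fix the start first. Thaw one vial, the earlier passage if they differ, transduce early and finish selection in the flask. Allow two or three days of recovery, then seed about 100,000 to 150,000 cells per 6.5 mm insert. Freeze any spare cells.
2. Lift two or three days after confluence, ideally once TEER exceeds roughly 300 Ω·cm². Remove and log any apical liquid daily, because submersion suppresses ciliation.
3. Replace the medium, as retinoic acid degrades. Make it up weekly, protect it from light, and add any separate retinoic acid fresh. Mon/Wed/Fri feeding is fine.
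4. Check for transduction or selection stress by including untransduced inserts, and use the lowest virus and antibiotic doses that work.

Before Thursday, look at the nuclei on your stained inserts. Gaps or thin patches in the worst ones point to poor coverage, while flat, squamous layers throughout suggest retinoid shortage or exhausted cells.

Run at least four inserts per group, plus spares to check for beating around days 14 to 21, and score at day 28. If only untransduced cells recover, ease the transduction and selection. If they fail too, get earlier-passage cells before spending the last vial.

Even in healthy airway cultures, acetate may not rescue ciliation and could worsen it, possibly because it feeds a different acetyl-CoA pool from ACLY. If you keep that arm, check how much acetate your medium already contains and add scrambled plus acetate to detect harm. Once ciliation is back, use shRNA-resistant ACLY as your main rescue.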